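How can a large change leave so small a mark on a measurement? Trypanosome parasites fed carbon-13 acetate build it into fatty acids, yet their total fatty acids look unlabelled. The new molecules are probably swamped by a large stock, partly scavenged from serum, so synthesis seems absent.

Similarly, cultured cells classed as dividing before a stress include many that then stop dividing and survive better. They lift their group's average, making rest seem less protective than it is. In both cases, one number covers members with different histories.

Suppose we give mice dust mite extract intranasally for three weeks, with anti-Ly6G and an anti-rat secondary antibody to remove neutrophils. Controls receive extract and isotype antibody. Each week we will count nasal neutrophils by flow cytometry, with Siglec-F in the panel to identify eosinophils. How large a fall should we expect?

This count also covers unlike members, since nasal neutrophils come with and without Siglec-F. Whenever one part responds and another barely moves, their sum suggests a mild change throughout. Here, lost cells would correspond to the new fatty acids, and persisting cells to the stock that obscures them. If Siglec-F+ cells made up 30% and fell by 90%, while the others fell by 20%, the total would drop only 41%. We might dismiss a treatment that had nearly removed one population.

Over weeks, these antibodies can indeed reduce Siglec-F+ cells more consistently than Siglec-F− cells. Nobody knows why, and laboratories' results are mixed, so check before expecting any particular figure. On days 7, 14 and 21, stain surface markers, then fix, permeabilise and stain Ly6G inside the cells, because injected antibody masks it outside. Divide the neutrophils by Siglec-F, and report each subset's absolute count against that day's controls, alongside the total.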